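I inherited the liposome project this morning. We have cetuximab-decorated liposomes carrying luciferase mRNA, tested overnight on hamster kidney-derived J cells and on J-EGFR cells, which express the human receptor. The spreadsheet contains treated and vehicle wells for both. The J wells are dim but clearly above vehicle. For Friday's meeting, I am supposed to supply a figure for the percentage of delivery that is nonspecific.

Dividing J by J-EGFR could make our liposomes look much less selective than they are. I would be assuming that J cells have nothing for cetuximab to bind. It misses mouse EGFR, but these are hamster cells, and they can stain with anti-human EGFR antibody. A signal around a hundredth of the J-EGFR level could still be mostly receptor-mediated.

I need another plate before Friday. Each line gets vehicle, liposomes, and liposomes plus free cetuximab. I'll add the antibody an hour early, keep it there overnight, and check that going above 80 µg/mL brings no further inhibition.

After normalizing and removing vehicle blanks, my nonspecific percentage is 100 × blocked/unblocked in J-EGFR. I'll also calculate unblocked minus blocked in J cells, where a repeatable drop would point to hamster EGFR. An isotype antibody should cause no drop, and I'll stain the J cells with cetuximab itself.

The hamster explanation lacks genetic confirmation, and liposomes may simply be sticky. My slide will give the measured blockable share and leave the mechanism provisional until we do a knockdown.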